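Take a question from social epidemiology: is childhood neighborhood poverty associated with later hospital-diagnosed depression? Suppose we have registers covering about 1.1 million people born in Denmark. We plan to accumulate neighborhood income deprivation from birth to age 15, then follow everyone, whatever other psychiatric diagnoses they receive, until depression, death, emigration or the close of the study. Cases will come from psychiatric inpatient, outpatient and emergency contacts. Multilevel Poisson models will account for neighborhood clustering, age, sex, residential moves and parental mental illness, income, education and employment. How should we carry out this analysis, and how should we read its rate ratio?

Exposure must precede outcome, so we start follow-up at the fifteenth birthday and exclude anyone already diagnosed with depression. Keeping people who receive other psychiatric diagnoses avoids selectively removing those at high risk. We split person-time by age and calendar period, use its logarithm as the offset, and include a neighborhood random intercept. We then report estimates with confidence intervals before and after family adjustment. Depression treated only in general practice is missed, but our question concerns hospital diagnoses. We read the rate ratio as an adjusted association: a value of 1.10, for example, would mean a 10% higher rate of first hospital-diagnosed depression per stated increase in childhood neighborhood deprivation.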